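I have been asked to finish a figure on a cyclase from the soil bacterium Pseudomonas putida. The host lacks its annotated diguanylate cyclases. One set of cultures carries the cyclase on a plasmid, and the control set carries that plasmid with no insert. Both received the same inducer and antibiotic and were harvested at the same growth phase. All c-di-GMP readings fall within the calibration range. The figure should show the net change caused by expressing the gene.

I should simply subtract the control mean from the expression mean and plot the difference with its confidence interval. I would worry if the control expressed a dead cyclase, which can depress the pool left in a deletion strain and inflate the apparent rise. Findings on that are mixed, so I would check any such mutant against empty vector. But my control plasmid has no insert and makes no dead protein. It already measures the baseline, including anything that leftover sources contribute, so I can go ahead and draw the figure.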